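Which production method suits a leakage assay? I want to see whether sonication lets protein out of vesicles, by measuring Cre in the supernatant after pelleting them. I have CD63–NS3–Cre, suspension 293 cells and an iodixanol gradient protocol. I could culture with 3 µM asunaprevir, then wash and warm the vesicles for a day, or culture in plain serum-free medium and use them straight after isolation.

Best answer: Look at when each method makes your marker mobile. The first postpones that until after purification, which is a gamble with any reaction, since removing a brake doesn't guarantee movement under different conditions. A marker that never comes loose will make a damaged container look sound.

Your marker comes loose when NS3 cuts it from CD63. Following production in asunaprevir, almost all the Cre stays on the anchor, and you could warm the vesicles for three days without appreciably changing that. Nobody knows why. Tethered Cre would pellet with the membranes even from punctured vesicles, so you would underestimate leakage.

Choose the second method. You might expect an active protease to shed all the cargo before sorting, but it appears to act slowly enough for some to be loaded first and released inside. Harvest the drug-free culture at 48 hours and isolate at 4°C. Verify that free Cre resists proteinase K in intact vesicles and disappears with detergent. Then measure leakage by western blot, as the share of the free band in the supernatant, leaving residual fusion out of the calculation.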